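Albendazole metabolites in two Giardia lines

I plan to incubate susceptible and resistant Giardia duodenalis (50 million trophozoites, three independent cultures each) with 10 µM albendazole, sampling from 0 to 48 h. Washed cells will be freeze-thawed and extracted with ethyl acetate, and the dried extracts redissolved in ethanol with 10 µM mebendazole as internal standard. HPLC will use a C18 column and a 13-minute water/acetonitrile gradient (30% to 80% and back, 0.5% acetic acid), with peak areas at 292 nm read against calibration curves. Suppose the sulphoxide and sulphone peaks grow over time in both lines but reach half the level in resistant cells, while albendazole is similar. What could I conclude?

Absorbance at 292 nm is not specific to benzimidazoles, so cell material could contribute to your peaks. However, proteins, nucleotides and most other strongly absorbing cell components partition poorly into ethyl acetate. To create your pattern, the remainder would have to coelute with both metabolites, increase over time and differ between lines by half the larger signal. That is unlikely, and a drug-free extract of each line would confirm the baseline, particularly around the early-eluting sulphoxide.

Because mebendazole goes in after extraction, it corrects for injection variation but not for cell loss or extraction recovery. This matters most late in the incubation, when susceptible cells may be dying. Still, recovery would have to differ about twofold, and a general loss should shift albendazole too. Losing susceptible cells would also tend to lower their metabolite peaks, which is opposite to your result. Expressing amounts per cell recovered at harvest will deal with most of this.

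Albendazole can also oxidise in medium or during drying. With similar parent levels and identical handling, though, oxidation during workup should add similar amounts to both lines, and it would not readily give a growing sulphone peak. It is a poor explanation for the difference.

You could reasonably conclude that the resistant line accumulates about half as much cell-associated sulphoxide and sulphone despite a similar content of parent drug. This argues against simple exclusion of albendazole and is most simply explained by less oxidation. Since you measure only washed cells, faster export or further conversion of the metabolites remains possible, and analysing spent medium alongside a cell-free incubation would help distinguish these. The result associates altered drug metabolism with resistance in these two lines, without identifying an enzyme or showing that the change causes resistance.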